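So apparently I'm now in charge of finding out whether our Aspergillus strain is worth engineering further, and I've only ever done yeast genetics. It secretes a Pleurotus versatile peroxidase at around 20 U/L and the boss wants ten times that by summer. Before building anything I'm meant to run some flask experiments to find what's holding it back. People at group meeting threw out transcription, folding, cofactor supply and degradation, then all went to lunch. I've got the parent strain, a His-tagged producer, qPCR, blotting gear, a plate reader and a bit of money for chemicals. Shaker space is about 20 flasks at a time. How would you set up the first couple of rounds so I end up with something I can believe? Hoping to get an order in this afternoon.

I'd screen supplements first, then confirm and combine the winners. Degradation and heme supply are my best bets.

Today, order hemin, soy protein, skim milk powder, ABTS, fresh peroxide, manganese sulfate, malonic acid, UV-transparent plates, calcium chloride, MES, pepstatin, PMSF and DTT. Check that you have anti-His antibody, nickel resin, RNA reagents and primers for your gene, two reference genes, bipA and spliced hacA.

For round one, use 50 mL in 250 mL flasks at 25 °C and 200 rpm. Inoculate with 10^6 spores/mL from one batch, since pellet size adds noise you won't know from yeast. Run three producer flasks each of:

- Your usual medium.
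- Medium with 250 mg/L hemin, freshly dissolved in dilute NaOH, with pH readjusted.
- Medium with 5 g/L soy protein, from a 50 g/L stock autoclaved for 15 minutes. Heme-free protein can greatly raise manganese peroxidase yields in A. niger, possibly by diverting proteases. This varies between labs, so check it with your enzyme.
- Medium with 100 mM MES at pH 6, to curb acid proteases.
- Medium with 5 mM calcium chloride, since the enzyme needs structural calcium.

Use the last five for the parent, one in each medium. Sample activity and pH daily for five days, freeze mycelium on day two, and take final dry weights.

Assay with 0.5 mM manganese and 0.1 mM peroxide in 50 mM malonate, pH 4.5, at 270 nm, desalting samples first. ABTS is more sensitive, but hemin oxidizes it too, so subtract the matching parent. Blot both broth and mycelium, concentrating the broth if needed.

- More activity per blot signal with hemin points to cofactor supply.
- Fragments, falling activity or a gain with soy suggest degradation. Confirm by incubating your enzyme overnight in spent parent broth, with and without pepstatin and PMSF.
- Retained protein with raised bipA and spliced hacA suggests folding. A DTT-treated sample is your positive control.
- Scarce transcript relative to the promoter's native gene suggests transcription.

In round two, use fresh spores to test your best two treatments separately, together and against untreated, with 7.5 g/L skim milk as an alternative to soy. Then try 20 to 22 °C if folding looks suspect. A repeatable threefold gain would justify engineering, but target heme supply only if hemin helps, alone or on top of protein. If nothing moves, screen more transformants before abandoning the host.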